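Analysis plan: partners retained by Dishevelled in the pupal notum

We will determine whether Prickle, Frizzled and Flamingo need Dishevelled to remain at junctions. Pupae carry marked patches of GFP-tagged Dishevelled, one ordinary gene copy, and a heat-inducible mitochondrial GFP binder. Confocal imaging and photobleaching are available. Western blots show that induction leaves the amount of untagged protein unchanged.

The primary outcome will be cytoplasmic Prickle immediately after a 90-minute shock at 38°C. Hourly samples will follow, since release can fade within an hour. Membrane association and asymmetry will receive separate scores.

We will not infer rescue from the blot, because capturing tagged scaffold can disable complexes while untagged protein remains abundant. We will stain for its location and compare backgrounds with zero, one and two untagged copies. This also tests whether dominance, established only in the wing, applies to the notum. Junctional Prickle in null clones will not overrule an acute release.

Disruption may cross patch borders, so adjacent cells will not be presumed normal. We will measure a constant, membrane-free circle in successive cells on each side, normalize to where the profile reaches baseline, and average per pupa.

For each partner, stable amount will be prebleach intensity × (1 − normalized recovery plateau).

Controls will cover heat alone, binder without target, and no induction. Conclusions will require agreement with protease removal and unchanged partner totals, E-cadherin and cytoskeleton.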